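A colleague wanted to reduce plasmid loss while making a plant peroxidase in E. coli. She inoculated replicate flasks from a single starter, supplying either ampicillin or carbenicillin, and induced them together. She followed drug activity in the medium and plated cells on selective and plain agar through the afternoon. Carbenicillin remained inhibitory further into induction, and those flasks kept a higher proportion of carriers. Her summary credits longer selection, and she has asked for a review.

Her interpretation is reasonable. The thing to check in a claim like this is whether the change that preserved the antibiotic also made the plasmid cheaper to carry. That happens when a redesigned marker produces less β-lactamase. Retention can then improve without any help from the drug, and both constructs must be compared in antibiotic-free medium.

Here, a single starter supplied every flask. The host, plasmid and marker expression signals were identical, and she varied only the antibiotic. Leaving the drugs out would turn her two treatments into the same treatment, so that comparison has nothing to resolve.

She should finish as planned. At each time point, retention is the dilution-corrected selective count divided by the plain count. She should subtract the ampicillin value from the carbenicillin value, show the variation among flasks, and mark on the plot how long each drug remained inhibitory. The summary can go forward with longer selection as its explanation, limited to the induction period she sampled.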